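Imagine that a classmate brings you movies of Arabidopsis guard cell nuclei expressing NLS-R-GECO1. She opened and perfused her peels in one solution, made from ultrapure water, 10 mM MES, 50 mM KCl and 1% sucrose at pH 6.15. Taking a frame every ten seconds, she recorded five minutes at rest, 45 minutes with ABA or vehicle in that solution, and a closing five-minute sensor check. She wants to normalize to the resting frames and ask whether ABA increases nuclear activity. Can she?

Before answering, ask whether anything in the bath would disturb that resting period. Opening buffers often contain 20 µM CaCl₂, and that little is enough to make guard cell nuclei fluctuate, even with 50 mM KCl present. When that happens, you count extra peaks and divide by an inflated baseline, and the remedy is to record without the added calcium.

Now read her recipe. It has MES, potassium chloride and sucrose. She added no calcium at rest, and none arrived with the hormone. That source of background is absent, so yes, she can analyze her movies just as she planned.

First, she outlines each nucleus and extracts its fluorescence, F, in every frame, making sure that it stays in focus.

Second, she looks at the sensor check, normally a pulse of 100 mM CaCl₂. A silent nucleus that brightens there had a working sensor and counts as a nonresponder. One that never brightens cannot be interpreted. The pulse comes last, so it cannot affect the earlier frames, and she leaves it out of the scoring.

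Third, she averages the 30 resting frames to get F₀ and converts each reading to y = (F − F₀)/F₀.

Fourth, she counts a peak whenever y rises and falls by at least 0.5, having checked that this threshold clears her noise.

Fifth, because ABA peaks come in uneven shapes, she also finds the area under each trace. Each pair of neighboring frames contributes (y₁ + y₂)(t₂ − t₁)/2, and she adds these over the 45 minutes.

Finally, she compares ABA with vehicle. If the ABA peels show more peaks and larger areas, she can attribute the increase to the hormone. Its size applies to her conditions, since long periods without calcium could weaken responses, but her baseline needs no correction.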